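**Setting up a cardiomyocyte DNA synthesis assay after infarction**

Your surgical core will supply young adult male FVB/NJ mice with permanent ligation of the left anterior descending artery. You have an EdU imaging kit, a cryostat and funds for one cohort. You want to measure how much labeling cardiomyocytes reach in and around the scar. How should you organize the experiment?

**Likely trouble:** Dosing in the week after surgery can leave sections with almost no labeled cardiomyocytes. It captures about a tenth of peak labeling, or less.

**Cause:** Each injection marks only DNA made soon afterward. In these mice, labeling crests around days 12–15, falls by roughly half over days 16–19, and is nearly over at one month.

**Procedure:**

1. Wait until day 12, then inject 200 µg EdU intraperitoneally once daily through day 15.
2. Take the hearts on day 17.
3. Distinguish cardiomyocyte from interstitial nuclei with a Tnnt2 intronic RNAscope probe.
4. Calculate the EdU-positive percentage separately for the border and infarct zones.

**If the signal looks sparse:** About 0.5% of border zone and 2% of infarct zone cardiomyocyte nuclei is normal even on this schedule. If interstitial cells are blank too, investigate delivery and staining.

**Reporting:** EdU does not establish that a cell divided. Commit the cohort to days 12–15 and report the percentages as peak DNA synthesis.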